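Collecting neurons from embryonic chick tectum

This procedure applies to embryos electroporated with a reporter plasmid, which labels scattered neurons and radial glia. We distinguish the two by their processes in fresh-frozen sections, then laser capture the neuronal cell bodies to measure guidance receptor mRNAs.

Air-dried, unfixed cryosections lose soluble fluorophores but retain those fused to multipass transmembrane proteins.

1. Electroporate ChR2-YFP sparsely, so individual dendrites remain traceable.
2. Air-dry five minutes, then remove water with 75%, 95% and 100% ethanol, 30 seconds each, and one minute of xylene.
3. Capture promptly, because YFP bleaches.
4. Test a spare unfixed embryo beforehand, because retention in chick is unverified.
5. When somata suffice, first pilot your existing EGFP or tdTomato, embedding fresh and keeping sections frozen until quick dehydration, since switching may be unnecessary.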